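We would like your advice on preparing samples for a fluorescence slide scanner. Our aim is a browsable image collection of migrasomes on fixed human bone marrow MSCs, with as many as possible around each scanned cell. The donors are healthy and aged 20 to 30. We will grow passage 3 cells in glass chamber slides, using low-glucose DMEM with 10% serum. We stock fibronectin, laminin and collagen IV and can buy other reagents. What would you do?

Buy poly-L-lysine, coat the slides at 5 µg/cm² and fix about 24 hours after seeding. Matrix proteins seem the obvious choice for structures associated with crawling, but at that time your type of MSC bears more migrasomes per cell on poly-L-lysine than on any of the three you stock. Label with fluorescent wheat germ agglutinin and verify with TSPAN4. In the first scan, include fibronectin chambers at 5 µg/cm², count at least 50 cells on each surface, and repeat with a separate culture. Build the collection on poly-L-lysine, reverting to fibronectin only if the advantage does not appear.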